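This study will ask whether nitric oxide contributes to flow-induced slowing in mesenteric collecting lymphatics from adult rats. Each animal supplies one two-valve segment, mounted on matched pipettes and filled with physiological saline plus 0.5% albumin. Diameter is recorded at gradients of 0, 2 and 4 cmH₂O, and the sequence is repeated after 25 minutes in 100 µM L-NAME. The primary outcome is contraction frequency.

We will use the usual paired analysis. Separate vessels for blockade become necessary when three- or four-valve segments, which seldom respond at these gradients, are given luminal L-arginine that competes with L-NAME. Our segments have two valves and should mostly respond in the plain perfusate, so each can serve as its own control. We will express frequency as a percentage of the corresponding zero-gradient baseline and report the within-vessel change after L-NAME with its confidence interval. Reduced slowing after treatment will be read as support for a nitric oxide contribution.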